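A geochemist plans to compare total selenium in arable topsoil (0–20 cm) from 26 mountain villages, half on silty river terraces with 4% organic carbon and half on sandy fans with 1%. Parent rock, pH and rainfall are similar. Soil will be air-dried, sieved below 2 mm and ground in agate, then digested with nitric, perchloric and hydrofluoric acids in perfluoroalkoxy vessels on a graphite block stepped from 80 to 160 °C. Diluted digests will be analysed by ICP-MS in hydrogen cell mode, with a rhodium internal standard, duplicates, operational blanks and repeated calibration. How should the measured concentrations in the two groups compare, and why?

If the comparison proved wrong despite clean blanks and matching duplicates, the likeliest hidden step would be digestion, since neither those controls nor rhodium reveals reproducible selenium loss. Selenium can volatilise during charring or prolonged drying. Here, nitric and perchloric acids maintain oxidising conditions, heating is gradual and stops at 160 °C, and hydrofluoric acid opens the silicates. Erasing a roughly twofold difference would require losing half the selenium from the terrace soils alone, which is unlikely unless digests are baked dry.

Measurement could also mislead, because residual carbon enhances selenium ionisation without a matching response from rhodium. However, perchloric digestion and dilution leave little carbon, while hydrogen suppresses the argon dimer interference. Remaining biases should be small beside the expected contrast, and a certified soil would confirm recovery.

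The terrace soils should therefore contain more total selenium than the sandy fans, plausibly by a rough factor of two, although not necessarily in proportion to carbon. Organic matter retains selenium, and finer soil supplies more clay and oxide surfaces for binding selenite, whereas sandy, carbon-poor soil loses more through leaching. Because texture and carbon vary together, the comparison cannot separate their contributions.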